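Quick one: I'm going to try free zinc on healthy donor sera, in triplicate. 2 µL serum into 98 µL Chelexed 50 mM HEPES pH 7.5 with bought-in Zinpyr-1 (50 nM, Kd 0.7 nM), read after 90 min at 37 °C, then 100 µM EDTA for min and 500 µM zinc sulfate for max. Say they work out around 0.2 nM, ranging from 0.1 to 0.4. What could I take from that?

A result of 0.2 nM corresponds to about 22% probe occupancy, and 0.1 to 0.4 nM spans roughly 13 to 36%, which is a usable part of the binding curve.

The first concern is that dilution or the probe might disturb the quantity being measured. After fiftyfold dilution, each well holds roughly 250 nM total zinc and 12 µM albumin. Free zinc is set mainly by the ratio of occupied to empty protein sites, which dilution largely preserves, so the result should not be multiplied by fifty. The probe takes up something like 10 to 20 nM zinc, around a tenth of the exchangeable pool or less. That gives a modest downward bias. Contamination would need to reach tens of nanomolar to matter, which Chelexed buffer and clean tubes should prevent.

The second concern is whether the limits are reached. The 100 µM EDTA exceeds the roughly 70 µM of calcium and magnesium combined and binds zinc far more tightly than either. The subsequent 500 µM zinc overwhelms both EDTA and albumin. Both limits should be sound once the readings have levelled off.

The third is the absolute scale. The 0.7 nM constant comes from simple buffer, and association with protein could alter the probe's effective affinity in a way that the two limits do not correct. This could move the values severalfold, but should affect healthy sera similarly. As a rough check, albumin with a dissociation constant of tens of nanomolar and 1 to 2% occupancy predicts free zinc of a few tenths of a nanomolar to about 1 nM.

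The results would therefore be a credible estimate of subnanomolar, protein-buffered free zinc, around a hundred-thousandth of the serum total. They can be reported as about 0.2 nM under these assay conditions and used to compare similarly handled sera, with donor differences meaningful where they exceed the triplicate scatter.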